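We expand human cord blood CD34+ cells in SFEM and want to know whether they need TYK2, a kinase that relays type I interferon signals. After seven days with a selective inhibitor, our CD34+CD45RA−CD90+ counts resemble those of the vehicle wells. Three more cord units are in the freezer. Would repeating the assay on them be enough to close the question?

More replicates would leave the same blind spot, and more drug might too. In mouse cultures, albumin-containing media such as SFEM encourage differentiation and inflammatory cytokine release, and can conceal a need for basal interferon signaling. Whether this applies to human cells or TYK2 is uncertain, so check directly.

Split every unit four ways, with vehicle or inhibitor in SFEM or an albumin-free polyvinyl alcohol (PVA) medium. Choose a formulation developed for human cells and confirm that controls grow. Titrate in PVA and verify with a second inhibitor. Compare lineage markers and secreted cytokines to establish that PVA really is less inflammatory.

On days 3 and 7, divide the absolute treated stem cell count by its vehicle count to get R. Across units, test whether log(R in PVA) − log(R in SFEM) differs from zero. Negative values suggest that SFEM understated the effect.

Check interferon-response genes and free drug in both media, since albumin binding could also explain a difference. Keep your conclusion specific to the medium, and support functional claims with xenografts.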